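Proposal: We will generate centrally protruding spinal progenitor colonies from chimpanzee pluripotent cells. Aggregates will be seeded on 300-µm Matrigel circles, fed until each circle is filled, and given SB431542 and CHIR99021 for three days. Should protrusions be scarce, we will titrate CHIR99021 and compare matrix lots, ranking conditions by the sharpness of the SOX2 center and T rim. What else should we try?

Review: Your fallback ranks conditions by a property that comes before the one you need. Such a screen is blind to failures further along, so it approves bad conditions together with good ones. Drug formulators meet this when a poorly soluble drug is wetted and dried with cellulose. Solubility looks excellent, but release is slow, probably because drug lodges in the insoluble matrix, and extra surfactant doesn't help.

Your sharp rim could be as misleading as their solubility. You might optimize it, consider the culture conditions sound, and wrongly decide that chimpanzee cells cannot protrude.

I would change the starting time first. Human colonies need induction while islands are at least about half covered but not yet full. Filled ones mostly become domes, although they usually pattern SOX2 and T correctly. Crowding may disturb the forces involved, but that is unproven, as is any extension to your species. Hold SB431542 at 10 µM and CHIR99021 at 3 µM, and compare about 50%, 70% and 90% coverage with your present condition. Choose by protrusion frequency and height in day-three confocal side views.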